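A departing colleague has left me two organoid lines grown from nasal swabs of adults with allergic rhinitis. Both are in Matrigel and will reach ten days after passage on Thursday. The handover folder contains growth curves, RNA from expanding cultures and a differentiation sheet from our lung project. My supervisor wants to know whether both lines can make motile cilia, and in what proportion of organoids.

Nasal organoids mostly stay solid during expansion, and solid organoids show few beating cilia, probably because the inward-facing surface has no free space. The lung sheet assumes a cavity is already there. Following it, I could wrongly conclude that these donors ciliate poorly.

So Thursday starts a lumen-opening interval. I will note how many organoids are hollow and how wide their cavities are, then feed Advanced DMEM/F-12 with nothing except HEPES, GlutaMAX and penicillin/streptomycin stocks at 1% apiece. Saturday's feed is the same. By Monday both measures should be up, and I can introduce complete PneumaCult-ALI, including supplements, heparin and hydrocortisone, with 10 µM DAPT. That gets replaced every 48 hours.

Cilia should take six to ten more days. At about 400×, I will tally every organoid, moving or still, and then compare FOXJ1 and SNTN expression with the stored RNA.

I should not assume the interval helps our lines, since reports from other groups are mixed. A parallel dome of each will follow the lung sheet as my check.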